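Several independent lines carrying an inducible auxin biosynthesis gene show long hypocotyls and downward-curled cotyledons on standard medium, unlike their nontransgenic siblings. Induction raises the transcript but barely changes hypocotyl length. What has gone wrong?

The construct is most likely leaky. Long hypocotyls and downward-curled cotyledons are classic signs of excess auxin, and a little basal expression can nearly saturate elongation, so induction adds transcript without adding length. Seeing this in independent lines, but not their nontransgenic siblings, points to the construct rather than insertion damage or growth conditions.

Check by running transgene-specific RT-qPCR on uninduced seedlings, with siblings and no-RT controls. Include an auxin-responsive gene, such as IAA19 or GH3.3 in Arabidopsis, which should already be elevated. Measure roots too, since they may still respond to induction when hypocotyls cannot.

Unintended induction is the other possibility worth testing. Sow on fresh medium, well away from treated plates, particularly with an ethanol switch, which responds to vapour and can also be activated in poorly aerated seedlings. If the phenotype disappears, changing your handling should be enough.

Otherwise, screen perhaps 20 more lines for single-locus insertions that look normal until induced, even if their maximum expression is lower. If they all leak, rebuild with a tighter system, such as XVE or pOp6/LhGR, and keep 35S enhancers away from the inducible promoter, including any driving the selectable marker. Even XVE can leak enough of an auxin biosynthesis enzyme to give a phenotype, so screen the new lines too.

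The existing lines may still serve as auxin overproducers, but compare them with identically treated nontransgenic siblings at every dose, including zero. The uninduced seedlings are not a normal baseline, so comparing only induced with uninduced hides most of the gene's effect.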